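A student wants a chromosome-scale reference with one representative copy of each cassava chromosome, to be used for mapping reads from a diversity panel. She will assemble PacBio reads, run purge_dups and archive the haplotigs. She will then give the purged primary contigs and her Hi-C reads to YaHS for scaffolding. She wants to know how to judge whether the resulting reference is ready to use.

Question 1. When can processing an assembly with Hi-C data discard heterozygous contig ends?

It can happen when FALCON-Phase places haplotigs on primary contigs and minces them, because its default placement trims sequence beyond the alignments. Losses of tens of megabases are possible, though that knowledge rests on a lone cassava assembly. In that workflow, one compares length and heterozygous k-mers before and after phasing.

Question 2. Does this student's workflow contain that step?

It does not. Her Hi-C reads serve to order and orient primary contigs, and her haplotigs stay in the archive. Nothing is placed or minced, so coords2hp.py never runs and editing it would change nothing.

Question 3. How should she evaluate the reference?

She should inspect the contact map for misjoins, confirm that the scaffolds and leftover contigs account for the input, and assess gene completeness. Many heterozygous k-mers will be absent because she deliberately kept one copy of each region. If these ordinary checks are satisfactory, she should go ahead and map the panel.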